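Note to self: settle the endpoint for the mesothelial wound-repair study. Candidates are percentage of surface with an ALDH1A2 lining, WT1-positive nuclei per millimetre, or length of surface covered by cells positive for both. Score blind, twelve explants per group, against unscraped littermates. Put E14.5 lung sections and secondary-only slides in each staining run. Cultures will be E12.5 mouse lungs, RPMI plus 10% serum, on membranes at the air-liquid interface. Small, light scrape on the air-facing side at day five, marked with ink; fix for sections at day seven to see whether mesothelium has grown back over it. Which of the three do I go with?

The mesothelium is one cell thick, a few micrometres on an explant hundreds of micrometres across. Cells migrating at around 10 µm per hour could close a 200 µm scrape within a day, so two days is a reasonable repair window. Twelve explants per group scored blind should resolve a large difference, and the ink locates the site.

The longer interval comes before the injury. The lining spends five days, and seven by fixation, under a thin fluid film in RPMI and serum, without its pleural surroundings or circulation. That is several times the likely turnover time of WT1 and ALDH1A2, so expression at dissection guarantees nothing at wounding. Even an illustrative loss of 25% of marked surface per day leaves only 24% at day five and 13% at day seven. The true rate is unknown, but cells on the exposed face could die, move inward or lose their markers while the epithelium beneath continues to branch.

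All three candidates depend on that same baseline. If it has faded, a negative wound could mean failed repair, coverage by unmarked cells, or no mesothelium to injure in the first place. The E14.5 sections show that the antibodies work on uncultured tissue, and secondary-only slides measure background. Unscraped littermates would reveal the loss, but only after the whole cohort had been spent.

Given an intact lining, nuclei per millimetre would confound coverage with density, since spreading cells can close a gap with few nuclei. ALDH1A2 alone traces coverage but gives weaker evidence of identity. Double-positive length captures both.

Choose double-positive length, expressed as a fraction of the marked surface, but first stain a few unscraped explants at days five and seven, examining the air-facing side specifically. If a nearly continuous double-positive lining persists at both times, run the study as designed. If it is patchy or absent, none of the three endpoints will serve on this schedule, and the scrape and two-day recovery should move to the start of culture, provided unscraped explants retain their lining that long.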